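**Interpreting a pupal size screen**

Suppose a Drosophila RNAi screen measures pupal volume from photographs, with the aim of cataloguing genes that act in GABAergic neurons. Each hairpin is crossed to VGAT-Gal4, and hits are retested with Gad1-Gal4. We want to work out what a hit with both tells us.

Subtract the insulin-producing cells (IPCs) from VGAT-Gal4 using Ilp2-LexA and LexAop-Gal80, confirming reporter loss because this extension is unproven.

Pupal size reflects larval growth. In larvae, VGAT-Gal4 covers growth-regulating IPCs, contributing effect I, and other cells, contributing V. Gad1-Gal4 covers a different population without IPCs, contributing G. Both patterns are only partly GABA-positive.

Assuming additivity, matching hits mean I + V = G, which can hold even when V is zero. Subtraction isolates V, while Ilp2-Gal4 knockdown approximates I. Measure both against matched controls, since normal insulin signalling cannot establish that I is zero.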